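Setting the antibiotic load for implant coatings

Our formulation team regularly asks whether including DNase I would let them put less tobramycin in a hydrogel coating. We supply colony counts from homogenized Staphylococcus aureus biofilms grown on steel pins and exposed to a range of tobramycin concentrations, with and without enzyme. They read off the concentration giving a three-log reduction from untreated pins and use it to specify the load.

Complete these steps before releasing the curves.

1. Include vehicle and enzyme-only pins, and count fluids and rinses. DNase can fragment clusters that survive homogenization, and each viable fragment forms a colony. Higher counts with enzyme alone warn of this, though unchanged counts do not exclude it.

2. Inspect the plated homogenates from the controls and from concentrations near the target. With ten times fewer cells per particle, a true three-log kill reads as two logs, so the team would specify too much drug.

3. Where clustering differs, wash off the tobramycin, split samples from every arm, and briefly digest one half with DNase. This aims to make a colony represent equally many cells on both curves.

4. Accept the digestion only if counts stop rising, particle sizes match and a dispersed control stays viable. The procedure is not established for every system.

5. Derive both target concentrations from the matched counts. Simply subtracting the enzyme-only shift assumes equal dispersal at every dose.

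6. If matching fails, mark the drug saving as undetermined, because overlapping raw curves neither exclude a saving nor demonstrate one.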